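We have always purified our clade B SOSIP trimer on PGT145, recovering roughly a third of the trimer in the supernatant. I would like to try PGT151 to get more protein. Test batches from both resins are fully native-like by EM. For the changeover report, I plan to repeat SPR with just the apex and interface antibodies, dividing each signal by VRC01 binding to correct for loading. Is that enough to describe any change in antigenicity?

Widen the panel and drop the VRC01 correction. A column that recovers a third of the trimer may be keeping a distinct set of glycoforms, with altered binding anywhere from apex to base despite a native shape. On moving to PGT151, provisionally expect VRC01 and PGT121 binding to rise. Dividing by VRC01 would then make unchanged epitopes appear weaker. The evidence for that direction is limited to one genotype, so test it as follows.

1. Purify portions of a single supernatant on PGT145, PGT151 and 2G12, your less selective reference, and finish them with the same size exclusion.
2. Control loading by capturing equal amounts of trimer. Probe the CD4 site, V3 glycan, fusion peptide and gp41 as well as the apex and interface.
3. Report binding levels apart from off-rates. From Fab titrations, calculate stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
4. Follow up differences with site-specific glycan mass spectrometry.

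Choose the resin by the epitopes you need, remembering that your historical material may be the unrepresentative one.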